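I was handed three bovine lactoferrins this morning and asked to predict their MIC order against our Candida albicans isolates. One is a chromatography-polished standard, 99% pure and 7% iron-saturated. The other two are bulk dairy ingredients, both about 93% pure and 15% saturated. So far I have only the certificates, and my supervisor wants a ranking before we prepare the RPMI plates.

Multiplying purity by empty sites would put the standard narrowly first, but that ignores cleavage products. If the standard is intact and the ingredients are fragment-rich, it could be around 16-fold weaker despite carrying less iron.

My ranking should therefore wait for a gel. I will load 2 and 100 μg of each, inspect the overloaded lanes near 15, 20–30 and 50–60 kDa, and confirm extra species by MALDI-TOF.

Evidence for that predictor is thin, so I also need to separate supplier from iron experimentally. Each product gets an untreated arm, a stripped arm (a day of dialysis in pH 3 citrate, then a day in water) and a loaded arm (ferric nitrilotriacetate at two irons per protein, then dialysis). After rechecking protein and measuring iron by ICP-MS, I will plate everything together up to 1,024 μg/ml.

A gap beyond twofold between stripped arms will indicate a source effect. If loading abolishes inhibition, I still cannot credit binding capacity alone, because bound iron also protects against proteolysis and may restrict peptide release.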